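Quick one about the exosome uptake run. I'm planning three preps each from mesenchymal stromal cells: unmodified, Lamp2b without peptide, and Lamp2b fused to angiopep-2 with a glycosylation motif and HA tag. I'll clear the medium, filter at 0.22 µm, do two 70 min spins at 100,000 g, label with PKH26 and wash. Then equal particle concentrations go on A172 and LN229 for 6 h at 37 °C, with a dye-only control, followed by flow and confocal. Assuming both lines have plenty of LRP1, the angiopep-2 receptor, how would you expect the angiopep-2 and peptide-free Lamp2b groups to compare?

Let's put the two vesicles side by side. Both carry extra Lamp2b, but one displays an LRP1 ligand, with a glycosylation motif to protect it from proteolysis. That gives it an additional route for binding and entry.

Could the fusion instead change uptake by altering size or shape? We are adding a few kilodaltons to a membrane protein on a vesicle roughly 100 nm across. We would need a substantial shift in size or aggregation to mimic targeting, and that is unlikely with the scaffold, filtration and spins matched. The size distributions from particle counting should reveal such a shift.

PKH26 can also form particles that survive washing and enter cells. With matched labelling, these should mostly add shared background and compress the difference. They would have to dominate to erase it, and a dye-only control taken through the same wash helps us judge that.

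We therefore expect greater uptake of angiopep-2 exosomes in both A172 and LN229, seen as higher median fluorescence and more intracellular puncta. Peptide-free Lamp2b should resemble unmodified exosomes and still show appreciable uptake. After six hours most cells may be positive in every exosome group, so intensity will separate them better than percentage positive.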